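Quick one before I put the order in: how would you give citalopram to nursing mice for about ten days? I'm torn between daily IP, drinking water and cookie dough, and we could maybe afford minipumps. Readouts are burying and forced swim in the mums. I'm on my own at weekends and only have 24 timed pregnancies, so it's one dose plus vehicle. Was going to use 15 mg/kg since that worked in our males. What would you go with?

I'd use cookie dough. It gives each dam a known dose without restraint or surgery, and a weekend round is manageable alone with pellets made ahead and frozen.

Keep 15 mg/kg as a starting point, calculated as the same salt or base you used before. If the males were injected, oral exposure may be lower, so first check that it reduces burying in a few nursing dams, and try 20 to 30 mg/kg only if it doesn't. Dams may respond to repeated doses that do nothing in virgins, so a virgin pilot could push your dose too high.

- Offer plain dough for three or four days in late pregnancy. Check acceptance of drugged dough in spare females, since citalopram is bitter, and add peanut butter for both groups if needed.
- Randomise at birth and even out litters to about six. Expect about eight dams per group after the pilot and losses, so you'll only detect large effects.
- Dose from postpartum day 2 to 11, at the same time daily. Dough at 4.5 mg/g gives a 30 g dam her dose in 100 mg. Reweigh every two days and watch her finish it.
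- Run burying on day 10 and forced swim on day 11, each about an hour after dosing, because mice clear citalopram quickly. This includes an acute drug effect, so test before the daily dose if you want only lasting changes.
- Test burying with each dam alone, after a fixed 30 minutes of separation, with her pups warm and out of earshot. With pups present, dams can bury almost nothing, leaving no room for a drug effect.
- Add a short open field before burying, weigh the pups because drug reaches the milk, and collect plasma after the swim.

Drinking water is the fallback if they refuse dough or you can't dose every weekend day. Intake climbs steeply during lactation, so weigh the light-protected bottles and adjust the concentration every couple of days.

IP at 10 ml/kg is best if you need a direct match to injected males, but daily injection stress can shift both readouts. I'd only pay for minipumps if steady exposure is essential, as they mean surgery around birth and a concentration near the solubility limit.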